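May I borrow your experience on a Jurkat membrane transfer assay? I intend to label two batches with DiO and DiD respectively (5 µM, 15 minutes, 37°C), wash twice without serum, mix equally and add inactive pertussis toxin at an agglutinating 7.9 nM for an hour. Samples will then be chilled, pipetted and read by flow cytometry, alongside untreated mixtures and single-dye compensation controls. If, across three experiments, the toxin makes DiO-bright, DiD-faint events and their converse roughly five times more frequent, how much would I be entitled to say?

My first thought is clumping, since you are using an agglutinating dose and pipetting may leave some cells joined. But where would a clump land on the plot? A DiO cell stuck to a DiD cell carries a full load of each dye, so it would be bright in both channels. To mimic a cell with only a few percent of the other dye, you would need roughly dozens of one colour attached to one of the other. That is improbable in an equal mixture, and such an object would lie far outside the single-cell scatter gate. Your bright-faint populations therefore fit cells that have picked up a little labelled material.

The single-dye controls account for spectral spillover, and the untreated mixtures measure spontaneous dye exchange after the same labelling and washes. Seeing the increase in both directions also argues against a quirk of one dye.

You would be entitled to say that the toxin promotes transfer of membrane material between Jurkat cells, raising the frequency of recipient cells about fivefold, without needing its enzymatic activity.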